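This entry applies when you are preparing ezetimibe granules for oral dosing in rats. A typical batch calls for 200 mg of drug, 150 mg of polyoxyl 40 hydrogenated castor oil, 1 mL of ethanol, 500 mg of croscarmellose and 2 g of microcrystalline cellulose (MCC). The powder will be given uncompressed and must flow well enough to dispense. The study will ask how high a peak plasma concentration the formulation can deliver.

A batch made quickly by drying everything together would understate the achievable peak. Adding MCC afterwards doubles early release and lifts the peak in rats by roughly half, although total exposure changes little.

1. Dissolve the drug and surfactant in the ethanol and mix with the croscarmellose only. MCC present during drying likely encloses the drug in a slowly releasing matrix.
2. Dry at 40 °C for 24 hours to remove solvent, then sieve to 0.297–0.850 mm to keep batches comparable.
3. Blend in all 2 g of dry MCC, because 1 g leaves flow poor.
4. Prepare two controls: a dry blend, and the full composition dried together and sieved identically. The best route differs among labs and drugs, so confirm yours before dosing.
5. Measure dissolution of all three in triplicate at 10 and 45 minutes. Good solubility and low crystallinity are no assurance of speed. Expect your main batch to give around 1.6 times the dry blend's early release.
6. Dose with the main batch unless a control dissolves at least as rapidly.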